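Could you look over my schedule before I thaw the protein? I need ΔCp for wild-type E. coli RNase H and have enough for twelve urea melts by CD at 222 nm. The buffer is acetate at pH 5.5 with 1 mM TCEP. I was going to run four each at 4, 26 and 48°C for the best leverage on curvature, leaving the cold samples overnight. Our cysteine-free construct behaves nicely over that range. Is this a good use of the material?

Your 4°C melts fall where wild-type apparent ΔG plateaus, below 15°C. One cysteine is responsible, despite TCEP and overnight incubation, so your other construct is a poor guide. Three temperatures would fit perfectly while understating ΔCp by roughly a quarter.

Run duplicates at 15, 25, 35, 42 and 48°C, checking baselines and solubility, and fit the Gibbs-Helmholtz equation to those. Spend the remaining pair at 4°C as a test. If they exceed the extrapolation beyond replicate and prediction uncertainty, report them separately and take ΔCp from the warmer ten.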